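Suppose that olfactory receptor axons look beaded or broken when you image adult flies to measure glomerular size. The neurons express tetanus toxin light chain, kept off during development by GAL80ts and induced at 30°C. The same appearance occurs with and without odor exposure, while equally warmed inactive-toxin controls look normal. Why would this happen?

Active toxin can damage these axons even when expressed only in adults, so their volumes may reflect injury. The mechanism is unsettled. Anecdotes from one driver suggest that older flies and cooler induction fare better. Cooling probably reduces toxin levels, but it might protect by leaving some release intact.

Try eight adult days at 17°C, unless you study early adulthood, then about four days at 27.5°C. Reinspect the axons and test projection neuron responses. Use the mildest induction that blocks output. If damage disappears only when transmission returns, cross-check with another silencing method.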